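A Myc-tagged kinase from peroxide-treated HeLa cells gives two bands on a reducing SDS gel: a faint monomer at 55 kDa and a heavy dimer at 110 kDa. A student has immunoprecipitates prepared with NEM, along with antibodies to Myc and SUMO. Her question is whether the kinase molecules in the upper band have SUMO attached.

Most people would first probe the upper band for SUMO. Consider, however, what generates that signal:

Signal ∝ protein on the membrane × fraction modified × epitope accessibility.

We normally assume that SDS makes epitopes accessible. A surviving dimer puts that assumption in doubt, and accessibility near zero looks just like absent modification. Myc staining cannot distinguish these cases, because each epitope has its own accessibility.

It follows that she must raise accessibility by separating the subunits. She should incubate equal bead portions at length in 2× loading buffer (4% SDS, 200 mM DTT, 125 mM Tris-HCl pH 6.8, 20% glycerol, bromophenol blue), provisionally for 5, 15, 30 and 60 minutes at 95°C. The first factor must be preserved, so she chooses the shortest treatment in which nearly all dimer reappears as monomer.

A normally prepared portion accounts for preexisting monomers. Against it, an emerging Myc-positive SUMO band at 70–75 kDa supports masking, provided SUMO protease removes it. This reasoning rests on limited qualitative evidence, and because accessibility remains unmeasured, it does not yield the fraction modified.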